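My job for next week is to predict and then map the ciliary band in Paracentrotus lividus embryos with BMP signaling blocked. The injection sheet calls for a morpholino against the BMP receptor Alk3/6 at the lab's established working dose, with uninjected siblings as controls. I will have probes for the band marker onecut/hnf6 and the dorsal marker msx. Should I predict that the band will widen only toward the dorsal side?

I need to think about what holds each edge of the band. Nodal specifies the ventral ectoderm, BMP specifies the dorsal ectoderm, and onecut/hnf6 occupies the strip between them. Losing BMP releases the dorsal edge. Losing Nodal releases both, so a dorsal-only prediction fails when the reagent interferes with Nodal too.

That happens in this species with concentrated smad6 mRNA. Below about 180 µg/ml in the injected solution it mimics BMP knockdown, but above about 220 µg/ml it also suppresses Nodal targets such as chordin, and onecut/hnf6 fills the ectoderm. With that reagent I would need to show that my dose removed msx while leaving chordin normal.

My sheet, though, specifies the Alk3/6 morpholino. I am adding no Smad6, and in P. lividus this knockdown spares the ventral side. The ordinary prediction applies, and I can work with the two probes I have.

First, I will write down the expected pattern: msx is lost, onecut/hnf6 extends over the dorsal ectoderm, and the ventral territory stays free of band staining.

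Second, I will inject at the established dose and raise the uninjected siblings alongside at the same temperature.

Third, I will fix some of each group at mesenchyme blastula or later for msx, and the rest at gastrula for onecut/hnf6, so that the controls have clear, localized expression.

Fourth, I will carry both groups through in situ hybridization together and develop them for the same length of time with each probe.

Finally, I will photograph them in matching orientations, score msx as present or absent, and record where each edge of the band lies relative to the controls.

I am entering dorsal expansion as my prediction and booking the injection rig.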